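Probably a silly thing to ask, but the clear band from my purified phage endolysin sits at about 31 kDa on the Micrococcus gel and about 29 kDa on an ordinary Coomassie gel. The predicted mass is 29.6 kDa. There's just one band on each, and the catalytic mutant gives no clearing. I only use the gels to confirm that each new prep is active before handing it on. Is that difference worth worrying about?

No, that difference is nothing to worry about. Both estimates fit a 29.6 kDa protein within the normal accuracy of SDS-PAGE. Cells embedded in a gel can slow migration slightly, and the centre of a clear zone is harder to judge than a stained band. Prestained ladders also give only approximate sizes.

A single band on each gel, with no clearing from the catalytic mutant, is good evidence that the activity belongs to your endolysin. Keep an aliquot of a good prep to run alongside new ones, and carry on handing them over when they match.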